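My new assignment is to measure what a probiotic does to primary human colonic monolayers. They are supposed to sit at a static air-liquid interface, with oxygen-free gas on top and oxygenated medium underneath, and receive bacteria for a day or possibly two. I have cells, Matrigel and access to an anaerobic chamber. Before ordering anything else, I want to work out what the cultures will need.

The membrane comes first. I can't trust a handsome aerobic sheet on Matrigel-coated 0.4 µm polyester, because it gets damaged patches under anaerobic gas and mostly dies or detaches within a day of meeting even *Lactobacillus rhamnosus* GG. I need 8 µm polyester, with collagen I anchored to it and dried to a thin film before the Matrigel goes on. That holds the sheet together for one day. A second means washing out, reinoculating and accepting more dead cells. I'll order the 8 µm membrane and collagen, and sample at 24 hours.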